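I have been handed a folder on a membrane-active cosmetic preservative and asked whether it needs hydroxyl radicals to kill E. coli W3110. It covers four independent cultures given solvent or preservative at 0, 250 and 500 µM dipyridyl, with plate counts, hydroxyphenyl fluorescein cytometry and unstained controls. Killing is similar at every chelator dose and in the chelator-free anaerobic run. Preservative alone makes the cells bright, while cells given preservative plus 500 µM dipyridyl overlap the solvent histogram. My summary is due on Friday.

Most people would start by reading the lack of rescue as a sign that radicals are unnecessary. Is there any reason I should not?

That reading fails when the chelator never lowered radicals in the treated cells. Alongside some membrane-active compounds, dipyridyl actually raises fluorescence, DNA damage and killing, while looking innocent alone. I would be stuck if the co-treated cells were still bright or had never been measured. Here they sit on the solvent histogram, so the signal was suppressed and the cells died anyway. The anaerobic run agrees. I can use the ordinary interpretation without requesting more work.

I will compute log10(solvent count / preservative count) for each culture at each dipyridyl dose and plot it next to fluorescence. My summary will say that hydroxyl radicals are probably not required for killing under these conditions.

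I will also note that the probe is imperfectly specific and that experience with dipyridyl differs between labs. Whoever tests our next preservative should inspect its co-treatment histograms before borrowing this conclusion.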